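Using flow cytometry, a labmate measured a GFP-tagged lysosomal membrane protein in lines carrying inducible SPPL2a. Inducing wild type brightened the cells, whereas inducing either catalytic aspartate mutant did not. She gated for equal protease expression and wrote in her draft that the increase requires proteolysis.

Add a line with a PAL-motif mutation that keeps both aspartates, and confirm that this mutant localizes normally but cannot cleave a known substrate. The aspartates can also help bind and protect an uncut partner, so both existing mutants may have lost two functions, which gating cannot separate. Measure binding in every line by co-immunoprecipitation. If the new mutant brightens cells fully, proteolysis is unnecessary. If all inactive mutants bind without brightening, proteolysis is favored. If none binds or brightens, withhold judgment. How often this confound occurs is unknown.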